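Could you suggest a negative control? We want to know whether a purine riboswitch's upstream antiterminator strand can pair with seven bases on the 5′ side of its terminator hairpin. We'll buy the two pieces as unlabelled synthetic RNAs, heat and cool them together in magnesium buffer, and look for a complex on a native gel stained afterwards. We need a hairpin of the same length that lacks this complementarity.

People often worry that a dye will disturb pairing, but yours arrives only after separation.

More interesting is that you must alter bases belonging to two structures, which can cost a function you meant to keep. In a riboswitch reporter, flipping even four terminator pairs near the loop can let polymerase through a fully complementary stem, turning an intended off mutant on. That calls for stepwise flips and aptamer-free controls.

But that failure needs a transcribing polymerase, and your tubes contain none. The RNAs come ready-made, and your conclusion concerns only whether they associate.

Use the ordinary design. Flip all seven shared pairs across the stem, which removes the intended match while keeping length, composition and hairpin complementarity. Run both hairpins with and without the upstream strand, and look for a complex that forms only with the original.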